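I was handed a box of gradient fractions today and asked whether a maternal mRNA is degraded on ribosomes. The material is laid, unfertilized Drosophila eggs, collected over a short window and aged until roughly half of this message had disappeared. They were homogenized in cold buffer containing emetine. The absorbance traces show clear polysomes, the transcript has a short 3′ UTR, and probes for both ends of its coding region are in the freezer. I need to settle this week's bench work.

The obvious first move is to blot the fractions as they are, and I can see no reason to do otherwise.

I would hesitate if these were growing cells transcribing a short-lived message. There, constant replacement keeps the full-length band dominant, and I would want about one half-life in actinomycin D before emetine to bring up the share of fragments. But these eggs are unfertilized. Their supply of this message was deposited during oogenesis, and no zygotic transcription is topping it up. The collection already catches a fixed pool partway through decay, so the drug would gain me nothing.

I'll extract each fraction, run denaturing gels, and hybridize the two probes separately. Then I'll match the lanes to the traces. Shorter RNA in the polysome region that appears with the 3′ probe alone would support degradation from the 5′ end on ribosomes. I'll describe that as cosedimentation until I have checked that it depends on translation. For now, the samples in the box are the right ones to use.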